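Seeing coated beads stay dispersed, I might hastily decide that short polymer chains cannot clump them. In fact, doses scaled from long chains are simply much too low, possibly because small coils sink into the coating.

I have also been reading about vessel-tracing software. Trained on eye and chick membrane pictures, it can invent junctions within broad skin vessels, perhaps because they look unfamiliar, and reruns repeat the mistake. Both methods project their source material onto something different.

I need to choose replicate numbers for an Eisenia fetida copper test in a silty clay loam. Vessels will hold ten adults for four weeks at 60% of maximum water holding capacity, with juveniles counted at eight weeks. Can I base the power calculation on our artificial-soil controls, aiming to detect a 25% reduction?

My moisture setting and expected counts both come from another material. Like the polymer dose, the water will fall short: fine pores can put this loam near −1,600 hPa at 60%. Controls may produce few juveniles, so I would overestimate power and could miss copper's effect. Extra replicates, like software reruns, would preserve the fault.

First I must match the artificial soil's suction, about −40 hPa (pF 1.6). I will schedule triplicate retention curves, expecting the loam to need about 75% of capacity. Then I will run undosed pilot vessels at that suction, and calculate replicate numbers from their mean and variance.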